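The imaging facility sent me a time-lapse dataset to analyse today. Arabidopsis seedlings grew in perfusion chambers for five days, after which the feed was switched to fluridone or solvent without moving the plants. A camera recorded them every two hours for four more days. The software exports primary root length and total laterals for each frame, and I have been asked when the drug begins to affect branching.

Switching the feed amounts to a transfer, so I expect extra laterals on existing root, probably from a short-lived auxin increase, and fewer on root grown afterwards. The exported total could follow the control curve while both are happening. Density would mix real induction with slower elongation, and tracking only fresh growth would omit the induction.

I'll fix a digital landmark at each tip in the switch frame, then plot counts and lengths on either side against matching solvent segments. Each zone gets its own onset time, since plate timings may not hold under perfusion.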